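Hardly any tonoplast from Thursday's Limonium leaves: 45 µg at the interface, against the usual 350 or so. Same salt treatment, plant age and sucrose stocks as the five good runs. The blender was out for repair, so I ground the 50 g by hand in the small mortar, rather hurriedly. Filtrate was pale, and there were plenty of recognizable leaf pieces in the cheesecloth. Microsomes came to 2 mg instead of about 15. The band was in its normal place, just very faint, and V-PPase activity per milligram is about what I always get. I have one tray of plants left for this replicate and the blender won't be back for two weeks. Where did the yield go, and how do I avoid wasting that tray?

Your yield almost certainly stayed in the cheesecloth, inside unbroken cells. The pale filtrate and recognizable pieces point that way, and the numbers agree: tonoplast was about 2.3% of microsomal protein on Thursday, just as in your good runs. With normal band position and specific activity, there is no reason to change the gradient.

The easiest fix is to borrow a Polytron or buy a cheap kitchen or stick blender. Chill the vessel, keep your usual buffer ratio and use short bursts to limit foam and warming.

A mortar will also work, but 50 g of tough Limonium is far too much for a small one. Slice the leaves into 1 to 2 mm strips with a razor, straight into cold buffer containing your usual protectants, with the reductant added fresh. Grind about 5 g at a time with a little acid-washed sand and just enough buffer to make a paste, since pieces escape the pestle in a large volume. Give each batch two or three minutes, until smooth, then dilute and pool on ice. Squeeze through cheesecloth, regrind the residue in some reserved buffer and combine the filtrates. Any remaining sand will pellet in the clearing spin. A colleague with a second mortar will shorten the wait, which matters with leaves this rich in phenolics. I would avoid liquid nitrogen here, because freezing could alter vesicle sealing and comparability with your other replicates.

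Before cutting the tray, rehearse as far as microsomes on 10 g of spare Limonium, even untreated plants. About 3 mg would match your usual yield. On the day, look for a properly green filtrate and a pale, fibrous residue, and keep that residue cold until you have measured microsomal protein, so you can extract it again if you are well short of 15 mg. Harvest on schedule and record the change of method, since waiting two weeks would alter both plant age and salt exposure.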